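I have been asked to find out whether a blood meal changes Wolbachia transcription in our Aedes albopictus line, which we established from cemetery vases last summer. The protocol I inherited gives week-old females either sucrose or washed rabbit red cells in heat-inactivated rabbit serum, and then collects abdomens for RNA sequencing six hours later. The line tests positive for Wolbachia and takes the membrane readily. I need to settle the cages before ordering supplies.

I need a third cage, because heating the serum is itself a treatment. It disables components that would keep working in the midgut, and it can shift hundreds of host genes and erase an early Wolbachia rise. I will split each rabbit's fresh serum, heat half at 56°C for 30 minutes, mix each half 1:1 with the same washed cells, and feed both alongside sucrose. Unheated versus sucrose answers my question, while unheated versus heated shows what heating does. The evidence for this is narrow, so I will estimate both effects in our line.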